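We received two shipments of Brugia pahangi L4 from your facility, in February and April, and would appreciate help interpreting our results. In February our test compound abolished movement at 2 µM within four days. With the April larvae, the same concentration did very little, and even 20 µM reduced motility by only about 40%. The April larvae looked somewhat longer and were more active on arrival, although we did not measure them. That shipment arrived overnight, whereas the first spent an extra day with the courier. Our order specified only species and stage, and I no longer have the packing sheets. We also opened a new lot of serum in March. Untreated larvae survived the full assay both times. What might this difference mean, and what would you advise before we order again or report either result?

The likeliest explanation is that the April larvae were more developed L4. In jirds this stage spans roughly two weeks of considerable growth, so two correctly labelled shipments can differ in drug sensitivity. The February larvae might also have been reared in culture and the April ones in animals. Cultured heartworm L4 can stay motile yet be stunted and far more drug-sensitive than host-reared larvae of the same age, though this may not hold for Brugia. The extra day in transit may also have weakened the February larvae, and control survival does not exclude that. Your observations fit all three explanations, but cannot establish any.

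Please send us your order details or approximate delivery dates so that we can check the records for whether each batch moulted in culture or in a host, days post-infection, recovery date and shipping conditions. Any saved images or videos may still let you compare lengths.

The serum is the next candidate, since lots can differ in drug binding and in how well they support worms. Your compound stock could also have deteriorated since February. Check its purity and concentration by HPLC or LC-MS if you can, and prepare a fresh solution from powder.

For the next order, specify host-reared larvae, days post-infection, the same host and recovery site, and overnight delivery. Ideally, request early and late L4, for example days 10 and 17, or the original two ages if they differed. If either shipment was cultured, add an age-matched cultured group. Measure about 20 from each group and rest them overnight. Run threefold dilutions from 100 µM, if it stays dissolved, down to about 0.04 µM for four days, with vehicle controls and a reference drug. Within one age group, compare old and new serum, if any remains, and old and fresh stock. Holding some larvae for an extra day in their shipping tube will approximate the delay. Whichever change restores sensitivity at 2 µM is your likely cause. If none does, treat February as unconfirmed.

I would not report either result alone as the compound's potency, or describe the April larvae as resistant. If you must report now, give both, stating that age and rearing method were uncontrolled and that transit time and serum lot differed. Otherwise, wait for agreement across at least two, preferably three, shipments of defined age and source.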